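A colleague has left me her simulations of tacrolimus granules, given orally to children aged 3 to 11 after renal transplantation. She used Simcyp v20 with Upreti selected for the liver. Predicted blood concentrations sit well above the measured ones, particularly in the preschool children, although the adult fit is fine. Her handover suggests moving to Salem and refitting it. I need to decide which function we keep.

Refitting might improve the plots just by making the liver compensate for the intestine. With Fg near 0.2, missing gut activity could easily double tacrolimus exposure. And v20 supplies Upreti without intestinal ontogeny but Salem with a maturing curve, so her suggestion moves both organs at once.

I'll start by writing down her gut settings. Next I'll paste the Upreti liver parameters into intestinal CYP3A4, which should lower AUC most in the youngest. Then I'll complete the grid so that each liver function meets identical flat, maturing and Upreti intestines. CYP3A5 ontogeny stays put, and abundance, Fg and clearance exports will show what moved at each age.

I'll rank the six on 10^mean(|log10 FE|), where FE is simulated over measured, treating AUC, Cmax and trough separately. I also want FE to stop drifting with age. A liver ranking that holds only under certain intestines leaves hepatic maturation unresolved.

The pasted curve has sparse support and a mixed record across groups, so I must test it on these children. Even a good fit won't prove the biology, since intestinal mRNA and protein evidence point opposite ways.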